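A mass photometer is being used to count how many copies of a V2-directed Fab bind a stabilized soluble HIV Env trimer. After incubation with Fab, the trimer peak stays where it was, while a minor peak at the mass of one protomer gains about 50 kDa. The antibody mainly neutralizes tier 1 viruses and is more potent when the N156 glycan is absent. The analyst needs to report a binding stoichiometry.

Start from what shifts a peak: a particle gains mass only if its epitope is reachable. A lone protomer has no neighbors to obstruct V2, whereas a closed trimer does. An occluded-open trimer, whose protomers have rotated outward without separating, relieves that obstruction.

In a simple one-site model, if a fraction f of unbound trimers is open, then Kd(apparent) = Kd(open)/f. When f is tiny, trimers stay empty while stray protomers bind. These peaks therefore establish neither zero stoichiometry nor trimer destruction.

It follows that you should raise f. The N156 glycan steadies the apex, and better neutralization in its absence suggests removing it.

1. Introduce N156Q, preserving N160 and the remaining stabilization.
2. Measure PGT145 binding before affinity purification, since certain N156 mutants lose it and yield more non-native particles. If it is weak, substitute 2G12 where that binds. Finish with size exclusion.
3. Verify intact trimers by EM before adding Fab.
4. Remeasure mutant and parent, counting 50 kDa increments on the trimer peak.

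Support comes from limited, low-resolution EM, so image the complexes too. Another Env background may be necessary.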